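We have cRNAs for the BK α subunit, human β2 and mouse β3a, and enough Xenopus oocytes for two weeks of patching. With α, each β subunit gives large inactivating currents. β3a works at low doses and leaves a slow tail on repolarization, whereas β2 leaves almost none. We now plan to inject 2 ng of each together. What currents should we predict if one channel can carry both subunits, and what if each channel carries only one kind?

The prediction must start from what enters the channels. An equimolar mix of this pair gives essentially β2-like currents, because β2 has an advantage of roughly fourfold or more under competition. Good expression of β3a alone does not prevent this. Nor is β2 simply blocking first, since mouse β3a inactivates two to three times faster.

Let Q2 and Q3 be the injected amounts, and let each unit of β2 count s times as much as a unit of β3a. The effective β2 fraction is then

p = sQ2/(sQ2 + Q3).

If s is 4, equal amounts give p = 0.8, and balance requires a fourfold β3a excess. Therefore hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. Prepare the cRNAs in parallel and keep the same stocks and oocyte batch, so that one s applies.

Both arrangements can yield intermediate tails, so remove the inactivation domains gradually. Give inside-out patches timed pulses of 0.05 mg/ml trypsin in zero calcium. Between pulses, step to +160 and then −160 mV in 10 µM calcium. Digest completely, and divide steady current by its final value to obtain f(t).

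A domain survives with probability exp(−t/τ), and a channel stops inactivating once all its domains are gone. Fit each single-β control with f = [1 − exp(−t/τ)]^n, where n near four supports full occupancy. The test needs distinct rates, and β2 should digest about sevenfold more slowly.

Write a = exp(−t/τ2) and b = exp(−t/τ3). Four randomly filled sites give

f = [1 − pa − (1 − p)b]^4.

Two pure populations give

f = p(1 − a)^4 + (1 − p)(1 − b)^4.

Fit each equation to all ratios simultaneously with only s free, and compare residuals at every ratio. Using the injected fractions forces s to equal 1, and the fits may never converge. A better mixing fit supports shared channels without proving independent assembly.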